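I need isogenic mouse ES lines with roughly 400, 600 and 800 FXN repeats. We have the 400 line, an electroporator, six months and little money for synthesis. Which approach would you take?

I'd expand the repeat in place by cutting beside it with wild-type Cas9. That costs only guides and protein, keeps the lines isogenic, and avoids cloning long GAA tracts, which shrink in bacteria. Repair of the break occasionally adds repeats, whereas a nick may do nothing at FXN. Results vary between labs, so start with a pilot, with D10A nickase alongside if affordable.

Choose about four guides in unique sequence about 15 bp from the tract, covering both sides. Electroporate each separately, using roughly 120 pmol protein and 230 pmol guide per two million cells. Pick 48 to 96 colonies per guide and size them by long-range PCR beside the parent, then scale up the best guide to 200 to 300 colonies.

Expect mostly unchanged clones, with a few percent gaining a hundred or two repeats. Bank anything near 600 and treat it again to reach 800, first resequencing the guide site, since cutting usually leaves an indel and you may need a new guide. At five to six weeks per round, you have time for three rounds plus validation.

If two rounds fail, target in a long tract amplified from patient DNA, although you may need to rebuild the 400 line to match. Passaging alone is probably too slow.

PCR favours short alleles, so follow up faint upper bands and confirm final sizes by Southern blot. Check flanks and karyotype, and keep a cut but unexpanded 400 clone as your control.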